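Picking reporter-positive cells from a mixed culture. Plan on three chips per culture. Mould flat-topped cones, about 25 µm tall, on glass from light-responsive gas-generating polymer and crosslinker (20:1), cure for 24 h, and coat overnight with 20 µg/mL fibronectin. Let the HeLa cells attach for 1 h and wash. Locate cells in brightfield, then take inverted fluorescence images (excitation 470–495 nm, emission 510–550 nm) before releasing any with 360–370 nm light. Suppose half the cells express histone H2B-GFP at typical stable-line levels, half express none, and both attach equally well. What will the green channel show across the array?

The inverted optics look through the cones, so any polymer fluorescence will add to the cell signal. To confuse the picking, it would have to rival a GFP-filled nucleus. That is unlikely here. The polymer is triggered by near-UV light and should absorb much less at 470–495 nm, and it is only about 25 µm thick. H2B-GFP at stable-line levels is bright and concentrated in the nucleus, whereas any polymer glow would follow the cone outline and be similar from cone to cone. Occupancy is established in brightfield, so a faintly glowing empty cone will not be counted as a cell.

The green channel should therefore show distinct bright nuclei in about half of the attached cells, with some cell-to-cell variation in intensity and similar proportions on all three chips. Non-expressing cells and empty cones will sit at or near background. The blue excitation should leave the cells in place. Choose cones carrying a single cell with a green nucleus, and release those at 360–370 nm.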